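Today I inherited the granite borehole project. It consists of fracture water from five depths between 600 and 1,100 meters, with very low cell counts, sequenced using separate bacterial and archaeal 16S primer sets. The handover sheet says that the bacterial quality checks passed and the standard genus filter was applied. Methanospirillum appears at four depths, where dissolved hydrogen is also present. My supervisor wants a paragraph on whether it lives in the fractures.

Above all, the controls must go through the archaeal primers. Checks made with bacteria-specific primers would look clean even if the extraction had introduced methanogen DNA, which does happen. The genus filter has the same blind spot, since its sources were mainly bacterial surveys. Hydrogen makes residence plausible without tracing these reads to the water.

I will look for stored field, drilling water, and extraction controls, add a no-template reaction, and sequence them all, band or no band. In the unfiltered data, I will tally how often and how strongly each Methanospirillum variant occurs on either side, matching to the single nucleotide. A few reads in a blank beside a rich sample could be carryover, so I need the plate map too.

If the variants recur only in fracture water, I will write "probable resident" and seek confirmation from a second extraction. Similar representation in controls will mean "possible contaminant." If no controls survive, reagents from the same lots offer a partial check, and I will write "origin unresolved." The organism may still be real.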